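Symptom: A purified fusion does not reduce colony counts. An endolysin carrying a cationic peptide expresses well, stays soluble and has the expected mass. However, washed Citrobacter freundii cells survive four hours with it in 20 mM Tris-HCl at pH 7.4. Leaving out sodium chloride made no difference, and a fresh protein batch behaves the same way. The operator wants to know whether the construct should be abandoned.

Possible cause: The assay solution may be masking activity. Every attempt so far used the same buffer and pH, and removing salt does not ensure suitable conditions. Changing to HEPES at pH 7.4, or raising Tris to pH 8.0, can turn no killing into several logs, sometimes only after hours. Evidence across enzymes is limited and the reason is unknown, so test both changes. The parent enzyme's preferences are not a reliable guide.

Action: The first three steps decide whether activity was missed.

1. Prepare four buffers at 20 mM: Tris pH 7.4, Tris pH 8.0, HEPES pH 7.4 and HEPES pH 8.0. With spare protein, include water, pH 6.0 and pH 9.0, where buffering is weaker. Verify pH at assay temperature, as warming lowers Tris by roughly 0.03 units per degree Celsius.

2. Add washed cells to about a million CFU/mL and split each suspension. Give one half enzyme and the other the same volume of storage buffer. Keep salt carryover low.

3. Incubate at 37°C, and neutralize and plate aliquots at 0, 1, 3, 6 and 12 hours. Do not substitute optical density, which can miss death. Compute log10(control CFU/treated CFU) within each pair at each time. Use the detection limit for blank plates, and ignore pairs whose control dies.

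4. Try 2.5 to 40 µM enzyme in the most favorable condition that suits the planned use. An intermediate dose may perform best.

5. Repeat any success with three independent cultures against a threshold chosen beforehand, such as one log. Run competing constructs through identical conditions before comparing them.

6. Challenge the enzyme with the real salts, soil, temperature, contact time and strains. Saline, growth medium or cold may abolish killing.

Decision: Abandon a construct that fails everywhere, stating the conditions under which no killing was detected. Call a rescued one conditionally active. If the formulation cannot be changed, test directly in it, and let failure rule out only that use.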